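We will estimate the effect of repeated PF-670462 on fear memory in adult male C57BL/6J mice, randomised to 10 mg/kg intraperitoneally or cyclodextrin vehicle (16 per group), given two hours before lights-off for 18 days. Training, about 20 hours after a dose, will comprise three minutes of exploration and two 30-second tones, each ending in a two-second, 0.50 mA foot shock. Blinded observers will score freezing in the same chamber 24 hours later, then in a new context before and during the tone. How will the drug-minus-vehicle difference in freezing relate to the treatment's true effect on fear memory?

Besides any action on memory, PF-670462 could change how the shock feels, since casein kinase 1 inhibition can affect pain signalling. To distort freezing, it would have to make 0.50 mA appreciably weaker or stronger at training. The drug is cleared within hours, however, and training comes about 20 hours after dosing. A brief shock well above threshold in uninjured mice is also less susceptible to subtle modulation than sensitised pain is. A lasting change large enough to matter is unlikely, and similar shock reactions would support that.

The drug also delays the circadian clock, which could alter activity and thus apparent freezing. A fixed light cycle limits that shift, and training and context testing occur at the same time of day, long after dosing. Substantial immobility unrelated to fear should appear during initial exploration or before the tone in the new context.

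The cyclodextrin, repeated restraint and injections could cause irritation or stress, but both groups receive them. Cyclodextrin at ordinary vehicle doses has little access to the brain, so a large interaction specific to the treated group is improbable.

The drug-minus-vehicle difference should therefore be a fair estimate of the regimen's effect on fear memory, in direction and approximate size on the freezing scale. Freezing in the original chamber measures contextual memory, and the increase during the tone over the new-context baseline measures cued memory. Because dosing spans training and testing, the estimate combines effects on acquisition, consolidation and retrieval, including any mediated by the clock.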